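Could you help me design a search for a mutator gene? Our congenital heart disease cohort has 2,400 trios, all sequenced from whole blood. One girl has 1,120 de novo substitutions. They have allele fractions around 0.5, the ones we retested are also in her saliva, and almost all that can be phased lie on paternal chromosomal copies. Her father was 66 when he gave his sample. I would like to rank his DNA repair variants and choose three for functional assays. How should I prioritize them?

What stands out is a count above a thousand, with blood as the only evidence that her father lacks these variants. If most of his blood descends from a cell that deleted a chromosome segment, ordinary variants she inherited on that segment will look new. They would be at 0.5, present in saliva and paternal, so your checks cannot tell this from a mutator. Counts this large favour the artifact, though too few cases are known to set a cutoff. Settle it before ranking genes.

1. Model the cohort's counts as b0 + b1 × father's age + b2 × mother's age, using ages at conception in an identity-link negative binomial regression. Flag studentized residuals at P < 0.05/2,400 on a t distribution with 2,397 degrees of freedom.

2. Plot her calls along the chromosomes. This matters most, because a mutator scatters mutations everywhere, while a deletion piles them into one region.

3. Inside any pile, compare both parents' ratios of heterozygous to homozygous genotypes with those of other participants. Look for a parent with depleted heterozygosity and occasional reads carrying her alleles, including at rejected calls. Lower depth suggests a deletion, but normal depth leaves copy-neutral loss possible.

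4. If that is ambiguous, genotype another tissue from that parent, where the variants should be heterozygous. Many should also be known polymorphisms, unless your pipeline removed those.

5. Mask the region and recount. If the remainder suits the parents' ages, you have no evidence of a raised germline rate and no basis for the assays.

6. Drop artifactual and poor-quality trios and refit, since her count may be concealing a real outlier.

For any child with a genome-wide excess, compare phasing with the usual 77% paternal share. Balanced phasing with many fractions below 0.4 suggests postzygotic mutation. A significant excess from one parent justifies your search: examine signatures, ask about chemotherapy before conception, and rank biallelic repair defects first.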